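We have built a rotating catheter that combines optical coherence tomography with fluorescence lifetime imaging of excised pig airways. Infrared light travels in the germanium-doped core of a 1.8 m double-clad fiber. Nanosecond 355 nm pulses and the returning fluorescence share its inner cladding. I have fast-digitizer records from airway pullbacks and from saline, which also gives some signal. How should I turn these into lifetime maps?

Most people would try tighter emission filters to clear the saline signal, then consider a different fiber. Filters will disappoint, because fiber fluorescence shares the airway's bands. You can probably keep the fiber, though. Under cladding illumination it emits chiefly at the input end, and your airway light arrives about 18 ns afterward.

Align the ultraviolet beam to minimize core coupling. Overlay saline and airway records, and place a gate at the minimum preceding the airway-only pulse. Retain its full rise plus five to seven lifetimes. For every pixel, remove the baseline and evaluate τ = ΣtI(t)/ΣI(t) − t₀ on the gated signal I. Set t₀ for each channel so that a reference dye reads correctly.

Evidence across catheter designs is thin. Verify that saline stays flat within the gate during rotation, that the early peak never saturates, and that wall distance leaves τ unchanged. Then test another standard. Pay particular attention to the sheath and lens adhesive, since any fluorescence there coincides with the airway's and survives gating.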